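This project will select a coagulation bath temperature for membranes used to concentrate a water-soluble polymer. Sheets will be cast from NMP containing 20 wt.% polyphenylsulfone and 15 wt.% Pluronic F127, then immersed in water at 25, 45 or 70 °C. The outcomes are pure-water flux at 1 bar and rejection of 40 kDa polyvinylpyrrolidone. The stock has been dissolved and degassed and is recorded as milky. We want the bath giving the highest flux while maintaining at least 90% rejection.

The comparison requires a homogeneous starting solution, since otherwise sheet differences could reflect uneven stock. Warm conditioning cannot provide one, because this composition demixes on heating and is two-phase throughout roughly 20–200 °C.

We will gently remix the stock, seal it, chill it to about −16 °C, and let it return unheated to 20–25 °C. With no validated hold available, we will begin with overnight and extend it if necessary. Only transparent, freely flowing stock without layers or gel will qualify. Casting will follow promptly on room-temperature equipment.

Because the cleared stock slowly separates again, bath order will be randomized and a reserved aliquot monitored. Sheets cast after it clouds will be excluded.

For replicate sheets, we will calculate flux as volume/(area × time) and rejection as 100 × (1 − permeate concentration/feed concentration), reporting means and confidence intervals. We will choose the highest-flux bath that meets the rejection target.

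The hottest bath may nearly double flux while costing roughly five to ten points of rejection. Support for that expectation is limited, so our measurements will decide.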